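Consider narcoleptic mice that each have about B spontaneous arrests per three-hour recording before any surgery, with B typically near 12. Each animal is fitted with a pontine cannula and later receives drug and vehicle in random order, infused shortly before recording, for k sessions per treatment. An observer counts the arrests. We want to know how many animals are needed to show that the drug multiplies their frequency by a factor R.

Control counts arise after implantation and infusion, so their expected total per mouse is m = kfB, where f is the fraction surviving the procedure. Intuition suggests a third or a half, and intraperitoneal saline leaves f near 1. For pontine infusion, start at f = 0.05 and check 0.02 and 0.10.

Treat the totals from n mice as Poisson, with means nm and nRm. The logarithm of such a count has variance near the reciprocal of its mean, so the log ratio has variance [1/m + 1/(Rm)]/n. For 80% power at two-sided 5%, ln R must lie about 2.8 standard errors from zero. Squaring and rearranging gives

n = 7.85 × [1/m + 1/(Rm)] / (ln R)².

Thus n scales as 1/f, and overestimating f tenfold makes the experiment ten times too small. With B = 12 and k = 1, quadrupling needs nine mice, while halving needs 82. Only large increases are readily detectable.

Because f is poorly established, measure it in pilot mice, then allow for extra variability by negative binomial simulation.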